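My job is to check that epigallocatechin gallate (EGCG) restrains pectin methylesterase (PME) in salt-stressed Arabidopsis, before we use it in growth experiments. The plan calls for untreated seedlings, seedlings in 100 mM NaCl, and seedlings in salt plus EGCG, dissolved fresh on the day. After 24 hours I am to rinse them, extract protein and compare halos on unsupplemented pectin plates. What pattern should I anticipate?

Anyone would ask whether the EGCG stock has oxidised in storage, but mine will be fresh. What bothers me is that I would be removing the agents before measuring what they do. If something alters an enzyme only while it is in contact with it, then rinsing, extracting and diluting into a gel will reset the enzyme. I would mostly be measuring how much of it there is.

That could apply to both my additions. Salt probably activates PME that is already in the wall, and inhibitor treatment can also leave extractable activity unchanged. So I anticipate three similar sets of halos, and I might discard a working inhibitor on the strength of them.

I need the agents present during the reaction. I'll make at least three independent extracts in 500 mM KCl, so that none gets NaCl from the buffer. Each will go on four gels, supplemented with water, 100 mM NaCl, 50 µM EGCG, or both, at 5 µg protein in equal volumes. Every gel gets a boiled control. Salt should widen the halos and EGCG should shrink them.

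That still won't tell me whether EGCG works in a seedling. For that I'll prepare wall pectin from the original three groups, spot 5 µg sugar, and probe for de-esterification with 2F4. I'll accept the inhibitor if it lessens the rise in signal caused by salt.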